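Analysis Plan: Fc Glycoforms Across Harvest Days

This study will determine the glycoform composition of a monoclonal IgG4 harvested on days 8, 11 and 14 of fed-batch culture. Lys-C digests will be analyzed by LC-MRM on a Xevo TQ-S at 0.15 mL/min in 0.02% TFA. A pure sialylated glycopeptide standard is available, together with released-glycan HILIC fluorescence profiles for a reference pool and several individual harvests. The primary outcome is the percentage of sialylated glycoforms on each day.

Source conditions will be fixed before harvests are measured, because in-source fragmentation would depress the primary outcome. A flat cone-voltage ramp will not count as evidence of intact ions, since sugars may be lost as the spray dries.

The standard will provide the readout F = D/(D + P), with P its intact area and D the simultaneous peak missing one sialic acid. Both transitions will use m/z 138.

The main optimization will cross desolvation temperature (350 and 500 °C), desolvation gas (400 and 800 L/h) and capillary voltage (2.5 and 3.5 kV), adding three center-point runs. We expect capillary voltage to have the weakest effect. Models of F and P will identify the least damaging conditions that still allow minor glycoforms to be quantified. Cone and offset will be screened separately and set for signal if F is unaffected. Because support for this behavior is limited to one backbone, F will be confirmed at the final settings.

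The pool will supply factors k = HILIC fraction/MRM fraction, and areas A will be reported as kA/Σ(kA). The individually profiled harvests will be reserved for validation, with particular attention to any sialylation shortfall.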